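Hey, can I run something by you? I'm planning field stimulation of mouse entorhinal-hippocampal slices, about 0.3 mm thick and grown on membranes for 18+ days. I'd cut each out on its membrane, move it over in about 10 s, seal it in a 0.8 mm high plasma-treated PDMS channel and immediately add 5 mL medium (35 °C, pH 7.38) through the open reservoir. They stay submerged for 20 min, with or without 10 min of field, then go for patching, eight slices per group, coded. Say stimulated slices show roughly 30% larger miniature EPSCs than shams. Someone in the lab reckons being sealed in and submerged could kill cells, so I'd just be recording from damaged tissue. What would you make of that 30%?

Let's follow a slice through to the recording. It travels on its own membrane, and ten seconds is too short for appreciable drying. A 0.8 mm channel leaves roughly half a millimetre above the tissue, so you aren't crushing it, and the plasma-treated surface helps medium wet the channel promptly.

Your colleague's best argument is oxygen. Submersion lengthens the diffusion path, and most of the 5 mL sits too far away to supply the tissue without flow, so the slice's interior may become somewhat hypoxic. But this is 20 minutes in warm, buffered medium with glucose available, which is much milder than deliberately removing both oxygen and glucose. Transient stress is plausible, while widespread death is unlikely. More importantly, your shams spend the same 20 minutes there. To create the 30% difference, damage would have to be substantially different with the field on, and nothing you describe points to that.

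Next, which cells and events reach the final number? Dead cells drop out because you can't patch them, and small minis disappear into the noise in poor recordings, which can inflate the mean amplitude. A 30% shift by that route would need a considerable loss of small events in the stimulated group alone. You would expect noisier baselines and fewer detected events alongside it, and you can check both in the recordings you'll already have, together with holding current and access resistance.

I'd read the 30% as a real effect of stimulation on miniature EPSC amplitude, consistent with stronger excitatory synapses, most likely through a postsynaptic change. Sealing and submersion don't explain it, because both groups get them. Go ahead with the design as it stands. If your colleague wants direct reassurance, propidium iodide staining of a few shams beside untouched cultures would address cell death, but your comparison already has the right control.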